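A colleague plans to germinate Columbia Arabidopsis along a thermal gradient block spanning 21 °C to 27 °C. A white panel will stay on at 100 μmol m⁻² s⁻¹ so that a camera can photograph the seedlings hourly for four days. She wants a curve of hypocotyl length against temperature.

The panel will flatten her curve. When warming starts at germination, constant light this bright leaves only about a fifth more length at the warm end, largely because the blue-light receptor CRY1 suppresses the response. Frequent imaging cannot restore that growth. At 10 μmol m⁻² s⁻¹, the warm end should reach about two and a half times the cool length. She should pilot both end temperatures at both intensities. Unless the bright setting gives a strong response, she should run the gradient at 10.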